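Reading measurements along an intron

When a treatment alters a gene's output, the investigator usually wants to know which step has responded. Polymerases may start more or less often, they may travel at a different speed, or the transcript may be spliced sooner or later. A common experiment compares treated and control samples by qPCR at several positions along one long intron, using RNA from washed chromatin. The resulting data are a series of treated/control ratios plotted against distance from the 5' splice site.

If this RNA were purely nascent, faster splicing would make the plot fall, and a level plot would indicate altered initiation. Yet washing, even with urea, may leave excised lariats behind. When they are degraded 5' to 3', their 3' portions persist longest:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

The bracket sums the time that position x spends awaiting completion of an intron of length L, awaiting processing, and awaiting destruction. F is productive initiation rate, ks is processing rate, and v and kd are elongation and degradation speeds in identical units. The fraction of lariats present, f, is 1 in total RNA. As f/kd approaches 1/v, position cancels, and faster splicing also gives a level plot. This requires slow degradation and is unlikely in typical long mammalian introns.

Begin by tiling total RNA from the same harvest and calibrating the control profile across amplicons. Its shape governs what follows. A downward slope means degradation outpaces elongation, and a total RNA ratio rising toward the 3' end then points to slower splicing. With an upward slope, that rise points to faster processing. Slower elongation gives a falling ratio regardless, while initiation alone leaves both fractions level.

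Then constrain speed by polymerase profiling. If termination dwell time is constant, termination-window reads divided by gene-body reads change in proportion to v.

Fit the two ratio profiles together for changes in F and ks and a chromatin f shared between conditions. Use replicate errors, inspect posteriors, vary the baseline rates, and allow separate initiation changes for separate experiments.

Retention rests on limited, indirect evidence, so test it by fitting only total RNA and predicting chromatin with f = 0. Suspect retention if the predicted fall is missing. Finally, compare spliced/unspliced ratios, correcting for mRNA half-life measured in each condition.

The model needs steady state, which excludes the first hours of cold, and little intronic termination. Check whether slower lariat decay could explain a rise, and trust directions more than magnitudes.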